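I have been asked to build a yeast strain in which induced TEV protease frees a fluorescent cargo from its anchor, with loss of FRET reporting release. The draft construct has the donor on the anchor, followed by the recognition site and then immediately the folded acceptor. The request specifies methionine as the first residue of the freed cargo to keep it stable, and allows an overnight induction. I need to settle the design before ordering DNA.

I will keep glycine after the cut and add about ten residues of charged spacer before the acceptor. Against a folded domain, the site may stay mostly uncut overnight, probably from poor access. Methionine, though tolerated in vitro, could then almost eliminate release. The spacer should improve cutting and may preserve the cargo too. That expectation comes from limited mammalian evidence, so I will test it in yeast at modest induction. Corrected FRET efficiency with protease, divided by that without, should approach zero, while the calibrated donor-to-acceptor ratio stays near one.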